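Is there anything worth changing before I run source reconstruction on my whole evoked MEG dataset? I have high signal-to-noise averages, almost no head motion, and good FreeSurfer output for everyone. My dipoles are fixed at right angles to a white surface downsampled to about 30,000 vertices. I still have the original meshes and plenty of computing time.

Yes, switch to link vectors. Retain matching white and pial vertices when downsampling, use (pial − white)/‖pial − white‖ as each orientation, and redo your lead fields. That swings the dipoles around 25°, comfortably past the 15° or so that MEG can detect, and usually improves fit. Don't expect anything from copying or patch-averaging the original white mesh's normals, since they sit only about 10° from your current ones. Validation is still thin, so run your present model too and see whether links win by more than 3 in free energy.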